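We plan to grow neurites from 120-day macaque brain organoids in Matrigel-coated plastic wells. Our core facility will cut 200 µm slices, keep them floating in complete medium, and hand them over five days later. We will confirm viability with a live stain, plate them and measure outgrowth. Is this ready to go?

Not yet, because there is a wait before the assay, and cells can acquire lasting changes that a survival check misses. Haemophilus bacteria from a heme-poor starter culture can give unreliable RNA even while live counts are peaking, probably because their reserves are running out.

Your slices could likewise pass the stain and still fail you. Brain organoid slices floated for days can lose their ability to attach to coated glass. For macaque tissue on plastic that is only a suspicion, but losses might be misread as weak outgrowth.

Have the organoids kept whole and cut on handover day, then plate after 1–3 hours of recovery. Tolerate dead cores, which tend to drop out and leave usable rings. Before adopting any delay, compare attachment of same-day and five-day slices from one batch.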